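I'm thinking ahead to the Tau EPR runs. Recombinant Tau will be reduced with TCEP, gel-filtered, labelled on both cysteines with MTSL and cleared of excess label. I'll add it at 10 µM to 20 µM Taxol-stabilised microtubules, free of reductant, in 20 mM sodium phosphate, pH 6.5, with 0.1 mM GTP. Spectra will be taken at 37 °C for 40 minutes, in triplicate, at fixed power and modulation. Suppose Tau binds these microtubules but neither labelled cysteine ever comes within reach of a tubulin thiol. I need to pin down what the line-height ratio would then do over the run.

I start from what the ratio reports, which is how fast the nitroxide tumbles. Taking it as high-field over central line height, binding may lower it by restricting the label, while release would raise it by adding sharp lines. Binding at these concentrations should settle around the time of mixing, so a continuing rise needs some chemistry, and exchange with tubulin is excluded by the premise.

Could the label come off unaided? Disulfide hydrolysis is very slow at pH 6.5, even at 37 °C, and gel filtration has removed the TCEP. Sharp lines make a few percent of free label noticeable, but I would expect spontaneous loss over 40 minutes to be well below that.

Could unlabelled Tau cysteines displace it? Only about 1% of a typical thiol is ionised at this pH. With roughly 1 µM leftover thiol and an effective rate constant around 1 per molar per second, I estimate about 0.2% reaction in 2,400 seconds. Some of that would merely move the label to another Tau. A singly labelled molecule could react internally faster, but that pool is small after thorough labelling and would largely have reacted during preparation.

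I therefore expect the ratio to stay essentially flat throughout the run, once the sample has warmed, at a value equal to or somewhat below that of free labelled Tau. There should be no progressive growth of a sharp free-label triplet. Labelled Tau alone under the same conditions would give the baseline, and a sustained rise above it with microtubules would point to contact with tubulin thiols.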